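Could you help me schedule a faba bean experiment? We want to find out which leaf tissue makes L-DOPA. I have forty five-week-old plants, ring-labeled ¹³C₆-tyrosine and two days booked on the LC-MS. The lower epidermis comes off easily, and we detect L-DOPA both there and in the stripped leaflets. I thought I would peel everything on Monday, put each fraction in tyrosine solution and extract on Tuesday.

The change that matters most is to move the peeling to the end. A peel left in solution may lose its product, so Tuesday's extracts could point you to the wrong tissue. Lupin epidermis is a major alkaloid producer, yet loses nearly all its stock within hours in medium. Saving the liquid may not help, since the cause could be cell death or metabolism as well as export.

That warning rests on limited evidence from another legume. You can check your own material by measuring unlabeled L-DOPA in fresh and soaked peels. Here is how I would run the main experiment.

Detach whole leaves and keep their petioles in labeled tyrosine under normal growth conditions. Tyrosine dissolves poorly, so try 1 mM and check incorporation in a pilot. Give a parallel set unlabeled tyrosine.

Collect three or more leaves at each of 0, 6, 10, 18 and 24 hours. Protect those early slots, because new product may spread. Peel each leaf as you collect it, and freeze the two fractions separately in liquid nitrogen at once.

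Your stripped leaflets will still carry upper epidermis. For mesophyll with some veins, attach a piece to a slide upper side down, freeze it on dry ice and scrape the exposed face.

Extract in cold, acidified solvent to limit oxidation. Measure labeled tyrosine, labeled L-DOPA and unlabeled L-DOPA relative to tissue mass and an internal standard.

At each time, compare labeled L-DOPA and its percentage, 100 × labeled / (labeled + unlabeled). Look for a tissue that leads in both, since existing stores affect percentages. If it holds no more labeled tyrosine than the others, better delivery is an unlikely explanation.

Finally, image early leaf sections by mass spectrometry to see where labeled L-DOPA first appears. You need independent support because a fast importer can resemble a producer.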